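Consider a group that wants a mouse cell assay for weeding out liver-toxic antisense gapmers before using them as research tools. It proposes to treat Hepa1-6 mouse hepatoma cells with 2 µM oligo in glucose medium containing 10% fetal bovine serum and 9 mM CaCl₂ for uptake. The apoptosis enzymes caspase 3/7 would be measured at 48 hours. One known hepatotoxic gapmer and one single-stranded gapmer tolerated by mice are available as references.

Compare the references in glucose and galactose media before screening anything else.

Question 1. Why is the proposed medium alone a risk?

In calcium-dosed human Huh-7 cells, one locked nucleic acid gapmer, hepatotoxic in mice when liver-targeted, gives weaker caspase activation and markedly less death in glucose than in galactose. Similar behavior in Hepa1-6 would let harmful oligos slip through.

Question 2. How is the comparison done?

Prepare a second medium with 10 mM galactose replacing glucose, keeping serum and calcium unchanged. In both, test no oligo and each reference at 2 µM. At 48 hours, subtract cell-free blanks and divide each caspase signal by its own medium's untreated signal.

Question 3. A classmate asks, "Is galactose bound to work in these mouse cells?"

No, the evidence comes from a single sequence in a human line, so let the references decide. Adjust medium, calcium or dose if untreated or tolerated wells suffer. Check uptake and prolong exposure if neither medium shows toxicity. Then use galactose if it separates the references better, and otherwise use glucose.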